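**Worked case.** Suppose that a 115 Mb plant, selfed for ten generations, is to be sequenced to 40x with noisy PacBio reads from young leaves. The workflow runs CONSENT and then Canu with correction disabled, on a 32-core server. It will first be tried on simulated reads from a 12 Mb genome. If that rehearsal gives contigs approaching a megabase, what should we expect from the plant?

The customary fear with plants is that heterozygosity will break up the assembly, but ten generations of selfing leave very little of it.

More important is that two separately developed tools are joined midway through a process, and the joint is tested only on an easy problem. A downstream program may be sensitive to imperfections that its own preparation would have removed, and an undemanding test may never expose that sensitivity.

The joint here lies between CONSENT and Canu's trimming stage, and the easy problem is the small simulation. Passing it would encourage us to blame later failure on the plant's repeats or the DNA preparation. Why the pairing fails is unsettled, though Canu's filters may reject reads with residual errors.

The size of the effect has to be known from experience. At 12 Mb it can be slight, but near 100 Mb, NGA50 can fall roughly 13- to 30-fold relative to full Canu. For the plant, expect tens of kilobases, thousands of contigs and perhaps a third of the genome missing, even if miniasm assembles the same reads well.

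Change the workflow so that Canu starts from raw reads, and hold the rehearsal on the real plant data. If miniasm is also a candidate, compare correcting first with assembling raw reads and polishing, because correction can cost it contiguity as well. For each assembly, check base accuracy and confirm that contigs over 50 kb add up to nearly 115 Mb.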